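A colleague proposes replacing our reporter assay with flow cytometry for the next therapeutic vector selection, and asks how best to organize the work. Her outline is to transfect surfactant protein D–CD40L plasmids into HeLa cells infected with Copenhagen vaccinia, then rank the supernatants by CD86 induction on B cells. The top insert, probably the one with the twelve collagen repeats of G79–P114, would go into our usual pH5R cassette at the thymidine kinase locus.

Make a second recombinant with the collagen-free linker design, and postpone the choice until both exist. The twelve-repeat fusions lead after transfection, but as viruses they deliver less protein and fall well behind the linker design. Switching to a cytometer won't reveal this, since the samples still come from plasmids.

Give equally seeded HeLa wells each virus at a multiplicity of 0.1. Run the 48-hour supernatants through your CD86 assay as a dilution series, and blot them for the fusion. Advance the virus whose supernatant stimulates the B cells better.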